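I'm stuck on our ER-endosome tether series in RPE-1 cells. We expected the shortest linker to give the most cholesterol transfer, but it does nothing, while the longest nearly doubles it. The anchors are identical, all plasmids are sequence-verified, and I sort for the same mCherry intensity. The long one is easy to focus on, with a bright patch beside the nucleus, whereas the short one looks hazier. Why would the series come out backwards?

My best bet is that the short tether isn't forming contacts. Changing a linker can alter both how well a tether targets and where the organelles sit, so your series may vary more than spacing. The bright perinuclear patch is what you'd expect from a tether concentrating where ER meets clustered endosomes, whereas haze suggests protein spread through the ER or cytosol. The short linker may be unable to span the gap, or may crowd an anchor so that it can't fold or bind. Sorting matches total mCherry, but tells you nothing about how much reaches contacts.

Image the series live by confocal with an ER marker and a marker for your target endosomes, such as Rab7 or LAMP1, and measure mCherry enrichment at endosomes and their distance from the nucleus. An even ER network means that the short version inserts but doesn't engage endosomes. A cytosolic glow, especially with nuclear signal, suggests failed targeting or cleavage. Run an anti-mCherry western alongside to check for full-length protein, bearing in mind that boiling mCherry itself produces some fragments, so compare against the long version.

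If it's intact but unengaged, add five to ten flexible residues beside the affected anchor, or try intermediate lengths to find the shortest that localises. Native contacts are roughly 10 to 30 nm wide, and a helical linker provides only 0.15 nm per residue. If it's cleaved, change the junction or move mCherry. A rapalog-inducible FKBP-FRB pair is a good fallback, because each half can reach its membrane before you join them.

If the short one does accumulate at contacts, the backwards result may be real. A very tight gap could exclude transfer proteins such as ORP1L or STARD3, so check whether they enter those contacts, and measure the spacing by EM before making that claim.

I'd also check the long one's patch, because clustering endosomes near the nucleus could alter cholesterol handling by itself. Include single-anchor controls and a lower-expression gate, then plot transfer against contact enrichment in cells with similar endosome positions. That will help you separate the effect of spacing from position and the amount of tethering. If you can't match those, report a difference between constructs without attributing it to spacing.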